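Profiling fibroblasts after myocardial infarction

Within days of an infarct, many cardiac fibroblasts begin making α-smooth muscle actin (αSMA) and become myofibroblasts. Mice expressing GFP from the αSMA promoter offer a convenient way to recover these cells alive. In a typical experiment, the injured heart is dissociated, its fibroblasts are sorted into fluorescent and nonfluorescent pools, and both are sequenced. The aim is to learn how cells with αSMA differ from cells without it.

First co-stain GFP and αSMA on the intended harvest day, and count how many nonfluorescent fibroblasts contain the protein. Around day 4, fluorescent cells are mostly true myofibroblasts, yet the reporter can miss roughly four-fifths of αSMA-positive cells. These enter the negative pool and dilute expression differences. If they exceed about a tenth of that pool, sort fixed cells by αSMA antibody under RNA-preserving conditions, or validate a later harvest. By day 10, expect agreement above 90% both ways. These estimates rest on limited evidence, so each line needs checking.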